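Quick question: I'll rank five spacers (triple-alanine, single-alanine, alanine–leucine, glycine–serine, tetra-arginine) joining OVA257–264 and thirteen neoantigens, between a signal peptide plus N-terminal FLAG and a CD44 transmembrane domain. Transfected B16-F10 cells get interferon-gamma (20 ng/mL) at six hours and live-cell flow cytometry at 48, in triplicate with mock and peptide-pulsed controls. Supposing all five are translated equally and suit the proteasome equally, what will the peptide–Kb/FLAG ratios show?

I'd expect tetra-arginine to give the highest ratio, for a misleading reason, with the other four roughly similar under your assumptions.

My first thought is that sending everything through the secretory pathway shouldn't matter much, because all five share the signal peptide and anchor. Each should supply the proteasome through failed translocation or ER-associated degradation. But does that route treat any spacer differently? It does, because RRRR matches the furin recognition motif, R-X-K/R-R. Your epitope string faces the lumen, so it meets furin in the trans-Golgi network with a potential cleavage site at every junction.

FLAG is at the N-terminus and the anchor is at the other end, so a single cut anywhere between them releases the tag. With a dozen or so sites, I'd expect much of the surface FLAG to disappear despite equal translation. Meanwhile, the proteasomal supply of SIINFEKL is drawn off before the Golgi and should continue. Furin fragments might even add some presentation after further trimming. The denominator falls while the numerator holds or rises, and mock and peptide-pulsed controls won't reveal why.

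I'd look at peptide–Kb and FLAG separately, and normalise to a cytosolic fluorescent reporter expressed from the same transcript through an IRES. Gate on that reporter too, since a FLAG gate would discard many tetra-arginine transfectants. If a furin inhibitor restores surface FLAG on that construct, you'll have confirmed the cause.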